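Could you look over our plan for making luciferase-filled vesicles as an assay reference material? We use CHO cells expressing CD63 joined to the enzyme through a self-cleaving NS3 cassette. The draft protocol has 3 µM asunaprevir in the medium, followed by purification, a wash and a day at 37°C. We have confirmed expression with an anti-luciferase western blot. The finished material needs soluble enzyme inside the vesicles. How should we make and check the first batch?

Leave asunaprevir out of the main culture. NS3 appears to cut slowly enough that some fusion is sorted into vesicles intact and releases its cargo there. Material made with the drug stays almost entirely tethered after washing, and even three days of warming adds no appreciable cleavage.

Grow the cells serum-free for 48 hours, alongside one small culture with 3 µM drug to mark the fusion and another expressing unanchored luciferase to measure passive loading. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash. Use the vesicles fresh or freeze them at −80°C.

Blot cells and vesicles for luciferase. The fusion should run roughly 60 kDa above the released enzyme. Report free/(free + fusion) and free signal per particle, because early cutting can give a high fraction with little loading. Confirm that proteinase K destroys the free band only when detergent is present.

The evidence is limited to Cre in 293 cells, so run this at small scale first to check your enzyme and CHO line.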